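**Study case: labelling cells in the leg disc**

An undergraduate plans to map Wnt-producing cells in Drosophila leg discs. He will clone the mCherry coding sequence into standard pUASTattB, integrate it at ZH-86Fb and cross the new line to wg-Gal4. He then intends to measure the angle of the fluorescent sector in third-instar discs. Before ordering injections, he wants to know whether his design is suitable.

**1. When does a Wnt project call for a different vector?**

It does when the insert encodes untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10. In pUASTattB these can kill injected animals lacking Gal4, an effect thought to stem from background promoter activity. Experience with Wg varies from one group to another, so survival should be checked against a harmless control. The starting choice for those inserts is pJFRC81-Insulated-GGA at ZH-86Fb.

**2. Does using wg-Gal4 put this student in that position?**

No. His plasmid encodes only mCherry, a benign marker, and a little unintended fluorescence would not endanger the injected larvae. The driver enters in a later cross and determines which cells turn red. It cannot make his construct produce a Wnt.

**3. What should he do?**

He should plan on an ordinary injection of 200 to 300 embryos, then image discs from the recovered line with and without the driver to confirm that labelling depends on Gal4. His design is sound, so he should order the pUASTattB injection.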